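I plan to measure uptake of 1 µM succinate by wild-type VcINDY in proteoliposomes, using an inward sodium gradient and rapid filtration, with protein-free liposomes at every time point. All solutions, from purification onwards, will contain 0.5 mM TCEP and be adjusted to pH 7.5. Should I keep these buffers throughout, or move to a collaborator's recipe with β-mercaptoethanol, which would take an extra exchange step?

Most people would first worry about label sticking to the filters, but your protein-free samples already measure that.

The subtler question is whether a background ingredient that resembles the substrate, and greatly exceeds it, might suppress the process. Weak binding can do this provided that the concentration is high enough. TCEP carries three carboxylates, and at 5 mM it takes succinate uptake by VcINDY down to background, probably by binding to the transporter.

You will be using a tenth of that, however, and 0.5 mM TCEP does not inhibit the cysteine-free form of this protein at your succinate concentration, so wild type should tolerate it too. Since every solution contains the same amount, carryover cannot push it higher. Changing reductant would cost time and material with no activity to recover.

Keep your own buffers, subtract the protein-free counts, and take the rate from the early, linear part of the time course.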